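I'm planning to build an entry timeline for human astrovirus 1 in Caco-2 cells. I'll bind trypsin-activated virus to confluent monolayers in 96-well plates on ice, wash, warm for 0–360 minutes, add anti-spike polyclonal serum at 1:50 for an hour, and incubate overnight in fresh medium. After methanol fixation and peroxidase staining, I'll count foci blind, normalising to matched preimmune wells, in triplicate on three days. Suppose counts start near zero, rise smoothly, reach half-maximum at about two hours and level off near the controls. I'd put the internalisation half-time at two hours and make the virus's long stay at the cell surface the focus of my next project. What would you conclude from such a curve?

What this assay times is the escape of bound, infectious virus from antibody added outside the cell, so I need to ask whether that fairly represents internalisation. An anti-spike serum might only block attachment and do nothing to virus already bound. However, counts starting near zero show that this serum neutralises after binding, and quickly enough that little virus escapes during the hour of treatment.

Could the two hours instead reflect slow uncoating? It could, unless the serum loses all influence the moment a particle leaves the surface, and nothing here tests that. Serum at 1:50 for an hour is a heavy exposure. Antibody might follow virus into endosomes, catch particles that recycle, or otherwise hinder entry already under way. Virus taken up early would then go on being scored as outside, and the half-time would depend partly on the reagent. A different antibody might give a quite different figure.

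Would the controls expose this? Near-zero starting counts show that the serum stops bound virus, the plateau shows that infection eventually becomes resistant, and preimmune wells cover nonspecific effects. All three would look the same whether uptake was slow, or fast and followed by a long period of sensitivity. How closely escape follows uptake can differ between viruses, cells and antibodies, so it needs checking here.

I would conclude only that escape from this serum takes about two hours. Before committing the project, I would time genome release without antibody, using neutral red-labelled virus and illuminating at intervals from about 10 to 240 minutes. Uptake must precede release, so half-maximal release well before two hours would rule out a two-hour surface stay. Later release would leave that idea possible, though still unproven.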